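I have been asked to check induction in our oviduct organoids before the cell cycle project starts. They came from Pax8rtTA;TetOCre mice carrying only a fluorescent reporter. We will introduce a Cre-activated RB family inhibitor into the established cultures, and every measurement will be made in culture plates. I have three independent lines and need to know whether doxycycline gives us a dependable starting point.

This driver paired with RB family inactivation makes me think of the thymus. In a mouse, it can recombine thymic epithelium without any drug, and those cells can then multiply until the organ obstructs breathing. A clean oviduct gives no warning, so an animal model would need untreated thymus sections.

That danger requires the driver and the cancer allele to meet in an animal's thymus. Our donors had only the reporter, and the inhibitor goes into oviduct cells that remain in plates. Collecting thymi would not inform this project, and the ordinary treated versus untreated comparison is the right one.

I will split each line into matched wells with and without doxycycline, making sure any serum is tetracycline-free. After induction, I will dissociate the organoids and divide fluorescent live cells by all live cells. I will also carry untreated wells for the full length of the experiment, since any background recombination accumulates. If treated wells label strongly and untreated wells stay essentially dark, we can introduce the inhibitor.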